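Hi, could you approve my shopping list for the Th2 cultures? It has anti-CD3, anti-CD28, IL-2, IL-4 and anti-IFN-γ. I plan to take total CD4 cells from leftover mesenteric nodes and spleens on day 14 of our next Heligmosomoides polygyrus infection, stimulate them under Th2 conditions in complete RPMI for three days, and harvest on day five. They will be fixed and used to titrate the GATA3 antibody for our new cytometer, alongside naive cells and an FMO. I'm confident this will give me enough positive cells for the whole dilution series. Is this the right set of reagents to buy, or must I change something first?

I'll start with how many cells the titration needs. Eight dilutions at half a million to a million cells each, plus controls, come to roughly five to ten million. The spleen and enlarged mesenteric nodes of one infected mouse should hold upwards of ten million CD4 cells, so leftovers from a few mice ought to cover that even before expansion.

Will enough be GATA3 positive? Day 14 of H. polygyrus infection falls within a strong Th2 response, so a useful minority should already be high for GATA3, especially in the nodes. Some of those effectors may die on strong restimulation, but many of the remaining cells are naive and should polarise in IL-4. A few divisions over five days would outweigh that loss.

Total CD4 cells also include regulatory T cells, which this worm encourages. At perhaps ten to twenty percent of the input, though, they are unlikely to hold back a culture given CD28 costimulation and added IL-2. Th1 cells should be scarce in this infection, and anti-IFN-γ limits their influence. Suppressive worm products will mostly be washed away during isolation.

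The readout is forgiving too. Even if only a third of the cells became GATA3 high, each tube would contain over a hundred thousand positives, when a few thousand would define the peak. Naive CD4 cells express some GATA3, so I expect them to sit a little above the FMO but clearly below the Th2 cells. I am assuming the usual plate-bound anti-CD3 and a fixation and permeabilisation buffer suitable for nuclear staining.

This is very likely to supply the whole dilution series, and I would buy the five reagents as listed.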